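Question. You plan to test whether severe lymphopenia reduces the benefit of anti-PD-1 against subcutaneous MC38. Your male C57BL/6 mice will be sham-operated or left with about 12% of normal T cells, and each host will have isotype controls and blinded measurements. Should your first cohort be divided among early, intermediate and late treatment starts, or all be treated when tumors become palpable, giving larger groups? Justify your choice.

Model answer. The second option judges an impaired system at a single, light load. Wherever there is spare capacity, much of it can be lost before performance on an easy job declines. More replicates then only measure the similarity more precisely.

The light load here is a tiny immunogenic tumor, and the capacity is the T-cell pool. The cells left after depletion are functional and can apparently suffice against just-palpable MC38. Both hosts may benefit, inviting the false conclusion that T-cell numbers are irrelevant to blockade.

The cohort should be divided and treated as a pilot. Compare anti-PD-1 with isotype in both hosts at each starting size, including 100–200 mm³. That range must be checked locally, since it responds in immunocompetent mice in several laboratories but not everywhere, for unknown reasons. A size at which shams clearly gain more than depleted mice can be carried into the main experiment.

Should small tumors respond in both hosts and large ones in neither, try chemoradiotherapy before the antibody. At 100–150 mm³, give every arm 12 Gy locally and one 4 mg/kg dose of cisplatin, followed by anti-PD-1 or isotype at 10 mg/kg on days 2, 5 and 8. On limited evidence, shams can then benefit while severely lymphopenic mice do not. Pilot this regimen as well, and state its conclusions as applying to blockade after chemoradiotherapy.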